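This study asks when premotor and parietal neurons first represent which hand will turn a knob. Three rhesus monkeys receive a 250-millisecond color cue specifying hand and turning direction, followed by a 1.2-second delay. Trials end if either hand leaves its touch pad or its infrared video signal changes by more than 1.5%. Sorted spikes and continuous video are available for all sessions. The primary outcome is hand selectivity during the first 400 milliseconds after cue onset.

A quick analysis could label early selectivity as hand selection when it reflects twitches below the 1.5% limit. We will therefore analyze behavior first.

Each hand's luminance and centroid position will be referenced to pre-cue values. For each monkey, cross-validated linear discriminant analysis will predict the instructed hand from these measures on accepted trials, in windows spanning cue and delay. Accuracy will be tested against shuffled labels. We will repeat this for turning direction, then plot each hand's traces against the time course of neural selectivity.

The deciding test is whether early selectivity occurs in monkeys whose motion does not predict the hand. Only those animals will support planning claims. Selectivity in the others will be reported as possibly movement-related, even if that applies to all three.

With so few animals, a match between informative motion and early selectivity would be suggestive and would not establish cause. Chance decoding will speak only to movement the camera can measure, since excluding isometric contraction would require electromyography.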